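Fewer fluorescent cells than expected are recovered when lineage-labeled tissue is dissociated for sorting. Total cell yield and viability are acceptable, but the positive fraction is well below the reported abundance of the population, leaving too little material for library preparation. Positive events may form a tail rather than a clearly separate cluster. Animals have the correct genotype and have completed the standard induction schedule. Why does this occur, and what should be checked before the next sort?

The likeliest explanation is that fewer cells are labeled than the population's reported abundance implies. Inducible recombination is often incomplete, even with the correct genotype and a standard schedule. Next comes selective loss during dissociation, since fragile or tightly embedded cells can disappear without affecting overall yield or viability. Finally, labeled cells may be too dim to separate from autofluorescence, which would fit the tail.

The quickest way to distinguish these is to section part of an induced tissue and dissociate the rest. Co-stain sections for the reporter and an independent population marker, and include a population marker in flow if possible.

If few marker-positive cells are labeled in sections, improve induction. Use fresh, fully dissolved tamoxifen for CreER, pilot additional doses or another route, and allow about a week for reporter accumulation. Should labeling stay low, the reporter may express poorly in that cell type even after recombination, so repeat the same induction with a reporter at another locus before blaming the driver. If labeling is good but the population is depleted in suspension, inspect the undigested material, strainer and discarded fractions for fluorescence. Trapped cells need longer digestion or a different enzyme, while fragile cells need gentler trituration, shorter digestion and a 100 µm or larger nozzle.

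If the population survives but looks dim, check the laser, filters and compensation against identically processed reporter-negative tissue. Plot the reporter against a neighboring empty channel, where autofluorescence falls on a diagonal. Backgate to ensure that scatter gates retain the positives, and include an uninduced control for leak. Sort some of the tail onto a slide, because it may be negative cells carrying fluorescent debris from destroyed ones.

Before committing more animals, use a pilot to estimate recovery per mouse, collecting into coated low-bind tubes or directly into lysis buffer for bulk RNA. If numbers remain low, pool animals within each replicate or use a low-input library method. A brighter reporter such as Ai14 helps with poor separation, while sorting tagged nuclei suits cells that cannot survive dissociation.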